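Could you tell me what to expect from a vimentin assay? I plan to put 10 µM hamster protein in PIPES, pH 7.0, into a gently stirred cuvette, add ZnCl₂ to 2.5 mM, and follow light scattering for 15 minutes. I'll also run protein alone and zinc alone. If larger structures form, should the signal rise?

Yes, it should. With any assembly assay, I first ask whether the product reaches the detector, since handling can leave behind one class of material and make it seem absent. Your mixture is a known example. Zinc gathers vimentin into thick bundles that are visible on an unwashed slide but scarce on electron microscopy grids, probably because they attach poorly or are rinsed off.

That error needs a step at which something is discarded. Your reaction stays in one cuvette, with stirring to carry the products through the beam, so there is no such step.

Run it as planned, and read a rise above both controls in the usual way, as evidence of larger structures of unspecified shape.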